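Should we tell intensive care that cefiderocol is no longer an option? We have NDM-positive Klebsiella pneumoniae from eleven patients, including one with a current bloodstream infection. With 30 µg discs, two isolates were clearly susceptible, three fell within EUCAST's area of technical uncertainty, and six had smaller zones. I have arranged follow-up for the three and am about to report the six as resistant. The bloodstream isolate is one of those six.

Hold those six reports and follow up all nine, starting urgently with the blood isolate. Cefiderocol discs can overcall resistance in NDM Klebsiella even below the uncertain range, so several of your six could be susceptible. Run microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth and report ≤2 mg/L as susceptible and anything higher as resistant, subject to your current table. Evidence on how often this happens is limited, and only your own MICs can settle these cases. Meanwhile, tell intensive care that the results are pending and that susceptibility cannot yet be assumed or excluded.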